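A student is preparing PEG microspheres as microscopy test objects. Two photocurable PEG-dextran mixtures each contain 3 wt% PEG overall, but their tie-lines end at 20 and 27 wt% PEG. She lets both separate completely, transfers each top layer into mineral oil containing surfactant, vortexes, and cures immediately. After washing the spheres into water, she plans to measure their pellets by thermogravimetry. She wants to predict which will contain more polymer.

A rapidly cured droplet captures whatever composition it has when the light comes on.

Question 1. When would a tie-line endpoint misrepresent that composition?

Answer. It can do so when PEG-rich and dextran-rich phases are vortexed together and gelled at once. They apparently intermix to some extent, making overall PEG the better guide to pellet content.

Question 2. Can this student's vortexing have that effect?

Answer. It cannot, because she left the dextran-rich layer behind. Shaking the equilibrated top layer in oil divides it into droplets, but there is no second aqueous phase to dilute them. She should read their compositions from the endpoints in the usual way, as about 20 and 27 wt% PEG.

Question 3. What should she predict, and how should she measure it?

Answer. Given comparable cross-linking, the 27% layer should yield the more concentrated pellet. She should remove all oil and surfactant, swell and pack both samples equally, and divide the mass lost near 350–425 °C by wet mass. Swelling and water between spheres will put both readings below the endpoints.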